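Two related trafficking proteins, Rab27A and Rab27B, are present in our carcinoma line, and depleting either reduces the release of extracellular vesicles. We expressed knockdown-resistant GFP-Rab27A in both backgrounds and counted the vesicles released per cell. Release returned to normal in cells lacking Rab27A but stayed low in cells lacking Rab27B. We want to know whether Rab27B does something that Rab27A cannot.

Start from what produces a rescue. Call Rab27A "A" and Rab27B "B". In a simple model, release is normal once the added protein supplies enough activity to fill the vacancy:

c × a × t ≥ T

Here c is its concentration, a is its native activity at the missing job, t is the fraction of that activity surviving the tag, and T is the activity required. Define the margin M = c × a / T. Full rescue then requires M × t ≥ 1.

Both terms can differ between jobs, even with an identical readout. Your observations say:

M(A's job) × t(A's job) ≥ 1

M(B's job) × t(B's job) < 1

The first does not imply that the tag is harmless, because a generous margin can hide a large loss. The second holds either if native A is inadequate for B's job or if the tag pushes an adequate protein below the threshold. Self-rescue cannot separate these explanations. You must set t to 1 by removing the tag.

1. Build knockdown-resistant, untagged A and B, with a fluorescent marker produced separately from the same vector.
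2. Give each knockdown empty vector, A or B, and run the fusion alongside.
3. Compare expression by immunoblot, since a low c can mimic a low t.
4. Compare every rescue with both unrescued and control cells.
5. If untagged A rescues B's depletion, conclude that it can substitute at that dose. If it fails despite adequate expression and self-rescue, while B succeeds, you have evidence for a B-specific function.
6. Judge the reverse direction and other readouts separately, since each has its own margin.

A fusion that succeeds has cleared the threshold, so only failures need this repeat. The model illustrates the logic without establishing a mechanism. Evidence on how often tags mislead is thin, and the side-by-side test will tell you whether yours does.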